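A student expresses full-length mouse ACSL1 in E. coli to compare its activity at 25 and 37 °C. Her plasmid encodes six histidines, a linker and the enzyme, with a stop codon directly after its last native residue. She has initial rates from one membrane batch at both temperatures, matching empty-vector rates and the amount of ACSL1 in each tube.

**When can tagging mislead in such assays?** A C-terminal tag can leave an ACSL working but slow, about tenfold below the N-terminally tagged form for human ACSL6. Even published kinetics may therefore not be native.

**Does that apply here?** No. Her tag is N-terminal and the C-terminus is native, as recommended.

**How should she proceed?** She should calculate (sample rate − empty-vector rate) / ACSL1 amount at each temperature and compare as usual. Tag effects vary between laboratories, so she should check against untagged enzyme if she later extrapolates to tissue.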